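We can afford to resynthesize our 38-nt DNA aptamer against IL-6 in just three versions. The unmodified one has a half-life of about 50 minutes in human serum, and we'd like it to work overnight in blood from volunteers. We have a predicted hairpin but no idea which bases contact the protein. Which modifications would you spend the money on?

I'd put a 3′ inverted dT on all three, because 3′ exonuclease is usually the main threat to DNA in serum, and then add progressively more protection.

Make the first with the cap alone, as it's the likeliest to keep binding. In the second, also change the outer three or four base pairs of the stem and any free tails to 2′-O-methyl, leaving loops and bulges alone because they're the likeliest contacts. In the third, extend 2′-O-methyl through the stem except the pairs bordering loops or bulges, and add a few phosphorothioate linkages in the loop to slow endonucleases. The second is my best bet, while the third risks affinity and nonspecific binding for longer survival.

If the stem is short or weak, use two terminal LNA pairs in the second version instead. Skip PEG, which mainly slows kidney clearance and adds little in drawn blood.

Before ordering, check whether cheap unmodified truncations still bind, if the budget allows, since that shows whether the ends are safe to alter. Then compare all three with the parent at 0, 2, 8 and 24 hours at 37°C in fresh plasma, measuring both intact length and IL-6 binding. Test at least three volunteers separately, since nuclease activity can differ between them. Use your final assay's anticoagulant, ideally hirudin, because EDTA and citrate suppress nucleases and heparin can compete for binding.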